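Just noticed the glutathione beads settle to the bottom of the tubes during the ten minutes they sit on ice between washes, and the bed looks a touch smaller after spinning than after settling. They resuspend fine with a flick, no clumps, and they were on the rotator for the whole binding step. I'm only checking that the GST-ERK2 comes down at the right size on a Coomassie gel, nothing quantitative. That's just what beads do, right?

Yes, that's just what beads do. Glutathione agarose settles within minutes, and spinning packs it more tightly than gravity does, so the bed looks a little smaller. They were mixing during binding, which is when it matters, so carry on with your washes.

At the end, take off the last wash with a fine tip, add about a bed volume of 2× sample buffer, heat at 95°C for five minutes, spin and load the supernatant. GST-ERK2 should run at roughly 68 kDa. A smaller band near 26 kDa is usually free GST and is common in these preps.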